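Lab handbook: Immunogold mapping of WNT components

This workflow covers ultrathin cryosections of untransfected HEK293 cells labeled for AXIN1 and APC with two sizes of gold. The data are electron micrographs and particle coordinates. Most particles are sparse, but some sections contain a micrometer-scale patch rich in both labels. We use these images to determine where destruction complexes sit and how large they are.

1. Label adenoviral E1B-55k on the same or adjacent sections. This resident protein concentrates endogenous AXIN1, APC, DVL2 and tankyrase, ordinarily in one perinuclear aggregate spanning 1–4 µm, so double labeling can mislead even without overexpression.
2. Tally gold on or inside E1B-55k shells separately, because pooling inflates complex size. Never classify patches by position alone, as other structures also lie there.
3. Check how common the bodies are in our stock, since observations elsewhere are mixed.
4. Verify conclusions after E1B-55k depletion and in a line without it, because separate scoring cannot undo sequestration.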